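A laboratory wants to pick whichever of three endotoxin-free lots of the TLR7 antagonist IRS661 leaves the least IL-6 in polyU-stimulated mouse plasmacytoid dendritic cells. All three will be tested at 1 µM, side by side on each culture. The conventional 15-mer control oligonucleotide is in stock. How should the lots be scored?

Endotoxin could make a good lot look poor, but these lots are free of it.

Scoring against the 15-mer would make a treated sample the yardstick, and whatever that treatment does would enter every percentage. In Chlamydia-infected cultures, merely changing the medium of control wells weakens the histone methylation being measured. Here, 1 µM of the 15-mer can induce IL-6 and IFN-α unaided and raise polyU-driven IL-6, so measuring true inhibition would call for an equimolar scramble, validated with and without agonist.

To spoil a ranking, however, the error must differ between lots. Dividing three readings by the same inflated number leaves their order unchanged. Express each lot as a percentage of its culture's control in the usual way, rank them within each culture, and choose the one that is consistently lowest.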